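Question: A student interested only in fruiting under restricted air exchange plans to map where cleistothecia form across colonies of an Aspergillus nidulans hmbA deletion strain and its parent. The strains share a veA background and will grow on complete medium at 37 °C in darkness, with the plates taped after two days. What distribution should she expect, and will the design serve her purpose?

Model answer: A mutant is being assessed under a routine developed for wild type. Wherever subjects differ in their requirements, such a routine can produce a defect that other conditions would relieve. Strains lacking hmbB are an example. They look almost sterile when taped, yet form some normal-sized cleistothecia at the edges of colonies on deep, unsealed agar, probably because they need milder oxygen restriction.

For that problem to arise, the routine must be unsuitable for the trait being scored. This student's deletion is in hmbA, and sealing is precisely what those strains need to distribute their cleistothecia normally. The parent also fruits well when sealed.

She should expect a normal distribution in both, although the mutant's bodies will remain nearly barren. She can tape on day two and map the colonies as planned, though her maps will not apply to unsealed plates, where this mutant fruits mainly at the centre.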